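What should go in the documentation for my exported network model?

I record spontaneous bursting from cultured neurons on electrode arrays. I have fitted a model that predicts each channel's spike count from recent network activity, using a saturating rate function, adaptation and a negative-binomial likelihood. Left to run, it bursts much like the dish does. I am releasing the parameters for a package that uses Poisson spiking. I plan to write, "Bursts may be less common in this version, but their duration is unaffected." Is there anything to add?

I would change that sentence. With your existing parameters, bursts will probably remain common and get longer. Scarce bursts are what you should anticipate after refitting with a Poisson likelihood, which apparently yields couplings that cannot keep a burst going.

Your wording assumes that the extra variability triggers bursts. Yet the variance exceeds Poisson by a factor of 1 + λ/r, where λ is the mean count and r the shape. That factor is close to one between bursts and can be large within them. There, saturation blunts the big counts, while a string of zeros can shut down the recurrent excitation. Poisson spiking removes many of those exits, and having adaptation does not guarantee a timely stop.

You can avoid the change entirely. Ship r with the model, have the package draw an independent g from Gamma(shape r, scale 1/r) per channel per bin, and sample Poisson(gλ). That is exactly your original distribution.

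Failing that, run both versions freely and document their burst durations, sizes, intervals and recruitment order. Support for this mechanism is limited, and there is no established correction factor.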